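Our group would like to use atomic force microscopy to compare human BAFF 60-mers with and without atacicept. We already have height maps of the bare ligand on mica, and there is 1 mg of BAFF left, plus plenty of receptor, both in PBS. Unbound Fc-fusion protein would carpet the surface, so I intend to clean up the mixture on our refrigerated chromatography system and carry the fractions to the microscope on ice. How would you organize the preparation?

Height maps record whatever adsorbs from the solution you deposit, so they depend on which species stay dissolved during preparation. BAFF 60-mer with excess atacicept can precipitate almost completely on ice, and your cold workflow could deliver only free receptor to the mica. The precipitate is easily mistaken for permanent crosslinking, yet at room temperature it returns to intact, coated particles. You can therefore collect it cold, provided everything afterward stays at room temperature.

1. Exchange both proteins into 20 mM HEPES pH 8.2, 130 mM NaCl, since performance in PBS is unknown.
2. Calculate receptor mass as BAFF mass × 2.5 × (receptor dimer molecular weight / BAFF subunit molecular weight). Your milligram needs 10–11 mg of atacicept, in a total volume near 330 µl.
3. Cool a small portion until cloudy, then let it warm. Continue if it clears. Otherwise, try diluting, raising the receptor excess or using a monovalent binder.
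4. Hold the rest on ice for one hour and centrifuge briefly at 4°C.
5. Save the pellet, which is your product. Retain the supernatant until you have checked it for BAFF, as the yield is uncertain.
6. Dissolve the pellet in the HEPES buffer at room temperature, and do any further spin at that temperature.
7. Run a 24 ml Superdex 200 Increase at 0.6 ml/min with the column, buffer and collector equilibrated to room temperature. Take the peak that precedes free receptor.
8. Confirm both components by SDS-PAGE. Because aggregates also emerge near the void, stain a portion at about 20 µg/ml with 2% uranyl formate for electron microscopy. Expect diameters near 340 Å, against 220 Å for a ligand-only control.
9. Carry and deposit the fractions without ice.

Experience with this purification is limited and does not cover behavior on mica. Adsorption and the tip can flatten particles, so remeasure bare BAFF in the same buffer with the same settings.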